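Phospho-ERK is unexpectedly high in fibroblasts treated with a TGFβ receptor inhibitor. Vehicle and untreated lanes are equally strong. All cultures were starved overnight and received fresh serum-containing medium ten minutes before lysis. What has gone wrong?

The fresh serum is almost certainly responsible. Its growth factors strongly activate ERK in starved fibroblasts, peaking at around five to fifteen minutes, so you lysed every culture near the maximum. Equally strong vehicle and untreated lanes point to that shared step. A TGFβ receptor inhibitor wouldn't be expected to prevent it, because serum activates ERK mainly through other receptors, so this blot doesn't tell you whether the compound worked.

Repeat without the final medium change. Starve overnight in 0 to 0.5% serum, add inhibitor or vehicle directly to the existing medium for 30 to 60 minutes, then add TGFβ1 at 2 to 5 ng/ml in a small, serum-free volume. Include untreated, vehicle, inhibitor alone, TGFβ and TGFβ plus inhibitor conditions, and give one extra dish 10% serum for ten minutes as a positive control. A weak untreated band beside a strong serum band confirms the explanation.

Sample at about 10, 30 and 60 minutes, since the ERK response to TGFβ is often modest and variable. Normalise to total ERK and keep exposures below saturation. Judge the inhibitor by loss of C-terminal phospho-SMAD2 at 30 to 60 minutes, as TGFβ-induced ERK activation doesn't always depend on the same kinase activity. If your existing cultures received TGFβ, you can probe the leftover lysates for this now.

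If ERK stays high without serum, look next at handling, because even a serum-free medium change or a temperature shift can activate it. Take out one plate at a time, put it on ice, rinse quickly with cold PBS and lyse immediately with phosphatase and protease inhibitors. Also check that the starvation medium contains no FGF or EGF supplement. Should the cells need serum, keep it low and constant, with the last feed the evening before.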